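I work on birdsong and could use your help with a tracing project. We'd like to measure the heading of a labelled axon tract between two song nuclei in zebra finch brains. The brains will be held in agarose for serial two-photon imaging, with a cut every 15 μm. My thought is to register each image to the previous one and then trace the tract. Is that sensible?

Registering tissue to tissue confuses a tract's real course with image drift. Agarose-embedded tumours on the TissueCyte 2000 accumulate up to a few hundred microns of drift, despite neighbours matching within about 20 μm. That isn't established for finch brain, but it would skew your heading.

Cast 90 μm fluorescent spheres around each brain. Their centres should stay put between sections, so use them to calculate plane offsets, and plot x and y against depth. Subtract any meaningful shared movement, make sure spare beads excluded from fitting don't lean, and corroborate the heading in an intact brain.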